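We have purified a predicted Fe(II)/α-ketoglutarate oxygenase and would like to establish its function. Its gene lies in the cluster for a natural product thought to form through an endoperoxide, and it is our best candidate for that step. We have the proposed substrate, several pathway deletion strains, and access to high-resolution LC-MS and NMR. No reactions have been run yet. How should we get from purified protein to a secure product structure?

Most people would begin with 50–100 µM Fe(II) and isolate whatever has the predicted mass. However, most of that iron stays unbound, and ascorbate keeps it reduced. It can break an endoperoxide and produce an isolable isomer, leading you to the wrong function. Begin instead with only the metal your protein carries.

1. Use enzyme purified without chelators.
2. Mix about 10 µM enzyme with 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl at pH 7.5. Add no iron. Allow 2.5 hours at 30 °C, withdrawing earlier samples as well.
3. Run the same mixture with 100 µM FeSO₄ for comparison.
4. Include one control with 1 mM EDTA and one without α-ketoglutarate. Turnover without supplementation does not establish metal independence, and tightly held iron may resist EDTA.
5. Stop the reactions without acid, which can also cause rearrangement. An EDTA quench cannot reverse earlier damage.
6. Compare retention times at every candidate mass, including gains of 31.990 and 47.985 Da. Suspect any peak that displaces another of equal mass when iron is present. If you have a strain blocked at the next step, match your product to the metabolite it accumulates.
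7. Scale up the condition that preserves that product. The role of free iron is inferred from sparse evidence and known peroxide chemistry, so treat a little product with Fe(II) and ascorbate, without enzyme, and look for the isomer.
8. Record NMR spectra, then test the O–O bond by hydrogenolysis over palladium on carbon. Expect a gain of 2.016 Da, although the diol may rearrange or you may get an intractable mixture.

Should the enzyme need added iron, load and desalt it, or titrate up to about one equivalent. Judge by which product forms, since substrate consumption can mislead. Should both conditions yield the same products, supplement normally.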